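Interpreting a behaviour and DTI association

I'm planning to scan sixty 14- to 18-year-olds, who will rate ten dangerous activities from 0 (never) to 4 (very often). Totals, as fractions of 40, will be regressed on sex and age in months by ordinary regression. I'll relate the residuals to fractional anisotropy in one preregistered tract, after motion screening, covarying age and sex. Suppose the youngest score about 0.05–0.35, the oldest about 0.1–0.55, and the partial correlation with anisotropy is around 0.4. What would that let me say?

I'll follow the scores through each step and ask what else it does to them. Dividing by 40 only changes the units. Summing bounded ratings could pile people up at a floor or ceiling, but totals from 0.05 to 0.55 suggest little of either.

Regressing on age and sex removes their average effects while leaving the wider scatter among older participants. Could that shift the line and distort the residuals? Unequal variance doesn't bias ordinary least squares, provided the mean trend is roughly linear. It mainly affects precision and standard errors. Here the range grows from 0.30 to 0.45, so I estimate roughly a 1.5-fold difference in spread between the age extremes. Older participants will count somewhat more, but I'd need a much greater imbalance, with a few people dominating, to distrust a correlation of 0.4. Robust standard errors would cover the modest effect on inference. Covarying age and sex again does no harm, since it removes them from anisotropy too.

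Motion screening removes bad scans but leaves smaller movements, which can alter anisotropy and might be commoner in risk takers. To explain the whole association, the remaining motion would need to correlate at roughly 0.6 with both measures. That seems unlikely after screening, and I can check it from the motion estimates already collected.

I'd therefore say that adolescents who report more dangerous activity than expected for their age and sex have moderately higher anisotropy in the preregistered tract. With sixty participants, the 95% interval is roughly 0.16 to 0.60, with p around 0.002, and the association accounts for about 16% of the adjusted variance. It is a cross-sectional association with self-reported behaviour, so it would not establish causal direction, greater myelination or faster maturation.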